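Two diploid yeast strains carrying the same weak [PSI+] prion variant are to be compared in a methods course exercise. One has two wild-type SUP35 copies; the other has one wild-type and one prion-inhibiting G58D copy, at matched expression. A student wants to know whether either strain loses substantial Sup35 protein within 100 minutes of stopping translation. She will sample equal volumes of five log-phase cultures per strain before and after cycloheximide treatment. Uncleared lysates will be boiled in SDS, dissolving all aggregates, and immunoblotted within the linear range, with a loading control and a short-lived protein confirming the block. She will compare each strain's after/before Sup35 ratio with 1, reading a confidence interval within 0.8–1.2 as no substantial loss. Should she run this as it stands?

The blot registers the amount of full-length Sup35 recovered from a fixed volume of culture. For its after/before ratio to measure loss, synthesis must stop, and recovery must be comparable at both times.

The prion is the obvious threat to recovery. Sup35 is divided between soluble and aggregated forms, and G58D could shift that balance. In a cleared or unboiled lysate, such a shift could resemble disappearance or conceal it. Here nothing is spun away and all aggregates are dissolved, so both pools enter the same band. Prion remodelling or curing would not alter the signal unless protein were actually lost.

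Continued synthesis could replace degraded protein and give a false ratio of 1, but the short-lived protein checks the block. Saturation could also flatten a real decline, but detection is within the linear range. Some cells may finish dividing after cycloheximide is added, which lowers Sup35 per cell. Equal culture volumes are unaffected by this, because division only redistributes the existing protein within that volume.

Differences in extraction or loading are covered by the loading control. A control that itself decayed could conceal parallel loss after normalisation, but with equal volumes that would appear as a consistent fall in both raw bands, so the planned data would expose it.

The heterozygote raises the possibility that the antibody recognises the two forms unequally, or that only one is degraded. A single substitution is unlikely to affect recognition unless it lies within the epitope, and each strain is compared with itself, so a fixed difference in signal between strains cancels. With matched expression, losing a third of one form would lower the total by about a sixth. That would limit a claim about each allele, but the question concerns total Sup35.

Finally, noise cannot easily masquerade as stability, because the whole interval must lie within 0.8–1.2. With five cultures, a 95% interval extends about 1.24 standard deviations on either side of the mean, so a scatter of 10% around a ratio near 1 would pass. Much greater scatter would give an inconclusive result rather than false reassurance.

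The design answers the question asked, and she should run it as it stands.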